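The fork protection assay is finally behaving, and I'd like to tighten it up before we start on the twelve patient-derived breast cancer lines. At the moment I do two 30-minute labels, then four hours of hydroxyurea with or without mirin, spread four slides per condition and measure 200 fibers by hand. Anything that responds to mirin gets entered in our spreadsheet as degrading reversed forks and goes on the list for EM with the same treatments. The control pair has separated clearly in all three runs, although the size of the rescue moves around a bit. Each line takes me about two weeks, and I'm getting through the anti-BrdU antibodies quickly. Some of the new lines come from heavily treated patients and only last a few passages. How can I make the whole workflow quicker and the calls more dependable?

I'd screen for degradation first and reserve mirin for the positives. I'd also change the spreadsheet call to "mirin-sensitive nascent strand loss," because fibers can't show that the substrate was a reversed fork. MRE11 also enlarges gaps, and mirin can affect tract length in other ways.

1. Bank the fragile lines immediately and check their labeling with a quick EdU pulse. At the earliest usable passage, collect all fiber conditions and, if numbers allow, freeze psoralen-crosslinked DNA for EM.

2. Add a sample harvested straight after labeling, so each line has its own baseline. Keep your current timings and spread the mirin samples alongside, but stain them only if hydroxyurea lowers the ratio of second to first label.

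3. Stain two slides per condition and keep two fixed spares. Titrate the antibodies on control slides and use about 30 to 50 µL under a coverslip.

4. Score 100 to 150 fibers, blinded, in each of three independent runs. Subsample your existing data to confirm that the calls hold, and use a Fiji macro to record measurements.

5. Batch three or four lines with the control pair, using single-use mirin aliquots and fresh hydroxyurea. Some variation in rescue is normal.

6. Set thresholds now from your control runs, and compare run medians rather than pooled fibers. Allow calls of protected, degrading with rescue, degrading without rescue and uncertain. Lines that mirin doesn't rescue may depend on DNA2 or another nuclease, so keep them.

7. Before committing to EM, test whether SMARCAL1 depletion also restores protection, which supports a requirement for reversal. For short-lived or poorly transfecting lines, go straight to the banked DNA.

Then send a few representative lines and one protected control for EM, scoring gaps as well. Low reversal and shortened tracts, both rescued by mirin, would support your original label. EM rescue alone wouldn't, because mirin also suppresses detectable gaps and may shift repriming forks toward reversal, though that shift is unproven. If a BRCA-deficient line has few reversed forks but intact tracts and extra gaps, its forks may rarely reverse. Check that your protected control reverses forks without mirin, then test whether depleting PRIMPOL in that line brings out degradation.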